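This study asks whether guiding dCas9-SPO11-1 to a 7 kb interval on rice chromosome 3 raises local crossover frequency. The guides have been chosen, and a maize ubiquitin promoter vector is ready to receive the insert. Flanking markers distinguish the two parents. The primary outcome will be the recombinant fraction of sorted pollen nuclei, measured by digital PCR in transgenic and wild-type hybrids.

Only constructs that retain the SPO11-1 introns and restore fertility to homozygous spo11-1 nulls, relative to dCas9 alone, will enter the analysis. A cDNA version is not expected to rescue or to stimulate crossovers, even with a correct reading frame.

Every run will include mixed parental pollen, because false recombinants can rival true ones and pull ratios toward one. We will subtract its rate from both hybrid rates before dividing test by control, and report both raw and corrected ratios with uncertainty. Because laboratories report mixed outcomes, we will recheck increases in heterozygous progeny.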